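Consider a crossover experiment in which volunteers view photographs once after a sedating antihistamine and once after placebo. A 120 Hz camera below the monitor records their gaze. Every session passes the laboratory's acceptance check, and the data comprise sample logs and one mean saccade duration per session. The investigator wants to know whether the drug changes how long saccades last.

If gaps start randomly at rate r, a saccade lasting d escapes them with probability about exp(−rd). Longer saccades therefore suffer more, and drooping eyelids can raise r. Measured duration thus reflects both drug and tracking, which a paired test mixes together. Although the drug causes the drooping, this contribution is measurement error, and clustered gaps can matter below 1% loss.

Fit `duration ~ treatment + period + (1 | participant)`, then add each session's continuous `percent_invalid`. Check that losses overlap, and report both fits with confidence intervals. An effect that disappears cannot be separated from tracking quality, though it may be real.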